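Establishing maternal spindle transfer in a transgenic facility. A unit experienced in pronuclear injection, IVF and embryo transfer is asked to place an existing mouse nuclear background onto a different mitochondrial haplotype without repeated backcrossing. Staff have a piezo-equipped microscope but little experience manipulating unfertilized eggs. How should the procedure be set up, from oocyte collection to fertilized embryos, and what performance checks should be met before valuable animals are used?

I would use HVJ-E fusion and piezo ICSI, learning on B6D2F1 eggs, which tolerate handling well. For the real transfer, both spindle and sperm must come from your nuclear background, with cytoplasts from the desired mitochondrial strain.

- Give 5 IU each of eCG and hCG 48 hours apart. Collect both strains 13 to 14 hours after hCG and denude briefly in hyaluronidase.
- Handle about ten eggs at a time in HEPES-buffered medium with 5 µg/ml cytochalasin B. Keep them at 37°C, since cooling disassembles the spindle.
- Locate the spindle as a clear patch under Hoffman or DIC optics. Drill the zona, then aspirate it without pulses into a blunt pipette of about 15 µm (12 µm for the donor), taking minimal cytoplasm.
- Dip the karyoplast briefly in HVJ-E and place it firmly against an enucleated recipient. Wash, check fusion at 30 minutes, and allow up to an hour's recovery.
- Inject a sperm head away from the spindle, ideally by 17 hours after hCG. Culture in KSOM and transfer at the two-cell stage.

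Transfer can activate eggs even with HVJ-E, letting meiosis resume during recovery. If activation or fertilization misses the targets below, try injecting the intact recipient first, then immediately exchanging spindles in about 1.2 µg/ml cytochalasin B, fusing promptly and washing well. Results vary between labs, so compare both orders on eggs of matched age.

Your established IVF is a good alternative if ICSI survival is poor, although the opened zona can admit extra sperm. Pronuclear transfer is the fallback closest to your existing skills, but usually carries over more mitochondria.

Before using valuable animals, I would want these working targets met in three consecutive sessions:

- At least 90% survive reconstruction and 85% fuse.
- Uninjected reconstructions rarely activate.
- At least 70% of injection survivors show two pronuclei and a second polar body.
- Blastocyst rates are within about 15 percentage points of ICSI-only controls.

Then obtain live pups and rehearse with wild-type eggs of the actual background, because inbred eggs, especially C57BL/6, are less forgiving.

Have a quantitative mitochondrial DNA assay ready beforehand. Breed from several daughters with low carryover, ideally below 2%, and retest their offspring, since heteroplasmy can shift sharply between generations.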